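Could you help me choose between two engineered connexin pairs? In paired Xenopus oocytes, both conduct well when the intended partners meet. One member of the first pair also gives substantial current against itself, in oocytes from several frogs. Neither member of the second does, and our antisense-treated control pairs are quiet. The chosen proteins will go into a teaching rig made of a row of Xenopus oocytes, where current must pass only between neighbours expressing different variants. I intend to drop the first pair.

Your finished rig is made of oocytes, the same cells in which you measured the unwanted current. Dropping the first pair is right.

An oocyte result needs a second opinion when the protein is destined for a different host. An engineered connexin can couple with itself in oocytes yet show no detectable self-coupling in mammalian cells, so a mammalian project would retest before discarding it. You have no change of host, and a clean result in HEK cells would do nothing to stop current leaking along your row.

Go ahead with the second pair as follows.

1. Keep suppressing endogenous Cx38 with antisense, and include antisense-only pairs in each batch to establish background.

2. Inject each variant's RNA at the dose planned for the rig, and allow the same expression time. Remove the vitelline envelopes before pairing.

3. Set up the intended pairing and each variant against itself. Also pair each variant with an antisense-only oocyte to check for docking with residual native channels.

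4. Clamp both cells at the same potential, step one, and record the current change in the other. Divide its magnitude by the voltage difference to obtain junctional conductance. Step in both directions, since rectification could affect how signals travel along the row.

5. Accept the pair if the intended junction conducts strongly and both self-pairings stay at background, with uncertainty small enough to exclude a leak that would spoil the demonstration. Successful partner coupling in the same batch shows that the negatives are not simply failed expression.

6. Assemble a short row containing one deliberate contact between identical variants, and confirm that transmission stops there for as long as a class would use it.

If the second pair leaks under these working conditions, redesign it and screen the replacements in oocytes again.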